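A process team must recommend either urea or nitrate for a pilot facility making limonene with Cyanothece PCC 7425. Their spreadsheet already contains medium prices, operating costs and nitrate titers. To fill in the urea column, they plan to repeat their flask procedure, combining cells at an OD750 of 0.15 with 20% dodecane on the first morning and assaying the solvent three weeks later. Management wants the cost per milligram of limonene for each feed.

Why would this plan distort the cost comparison?

It would charge urea for an avoidable loss. This strain tolerates dodecane on nitrate, but dilute urea cultures are inhibited by it. The lost production outweighs the benefit of trapping from the first day, and the depressed titer inflates the cost per milligram.

How should the team obtain a fair titer?

For each feed, they should run triplicate flasks with dodecane added at inoculation, at 72 hours or never, supplying 2 mM nitrate per 1 mM urea. Dividing each overlaid flask's growth by that of its solvent-free control isolates the solvent's effect. The titer is (overlay concentration × remaining overlay volume + product removed in samples) ÷ culture volume. The 72-hour figure has narrow support, so they should try later addition if inhibition persists.

What belongs in the recommendation?

They should divide each feed's total cost per litre by its titer at the best timing. Urea may still lose, because even with the wait it is likely to give at most about half the nitrate yield.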